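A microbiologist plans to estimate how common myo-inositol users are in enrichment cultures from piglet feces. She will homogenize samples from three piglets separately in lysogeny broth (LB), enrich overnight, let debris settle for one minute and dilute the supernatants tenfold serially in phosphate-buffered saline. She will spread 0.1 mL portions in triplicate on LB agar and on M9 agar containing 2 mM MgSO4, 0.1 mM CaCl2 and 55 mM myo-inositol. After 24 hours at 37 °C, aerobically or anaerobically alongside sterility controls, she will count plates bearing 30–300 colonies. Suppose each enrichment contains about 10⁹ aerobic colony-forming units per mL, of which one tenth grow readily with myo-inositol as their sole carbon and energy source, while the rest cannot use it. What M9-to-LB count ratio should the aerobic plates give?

A plate count responds to any cell that finds enough food to build a visible colony, so let's work out what lands on each plate. At 10⁹ CFU per mL, 0.1 mL of the 10⁻⁶ dilution gives about 100 colonies on LB. On M9 we would count the 10⁻⁵ dilution, where about 100 inositol users sit among 900 non-users.

Could those non-users grow on carried-over broth or feces? That plate receives the equivalent of one nanolitre of enrichment. Even fresh LB would contribute only about 15 nanograms of organic nutrients, whereas one modest colony needs roughly micrograms. The inositol, at about 10 g per litre, supplies roughly 200 mg per plate. Carryover is therefore far too small to matter.

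Agar impurities and products leaked by neighbouring colonies could support a little more growth. To double our count, they would have to turn about 100 non-users into colonies resembling those of true users within 24 hours. With ordinary bacteriological agar, we expect pinpoints at most. If there were no inositol users at all, we would see an essentially blank plate at this dilution, and M9 without added carbon would show that background directly.

Could slower growth on minimal medium hide real users? It could for strains with a long lag or a vitamin requirement, but our tenth is specified to grow readily on inositol. We expect their colonies to be smaller than on LB but countable, and a second look at 48 hours would pick up stragglers.

The aerobic M9-to-LB ratio should therefore be about 0.1 after correcting for dilution, or roughly 10⁸ against 10⁹ CFU per mL. That describes the enrichments, since overnight growth in LB will have changed the proportions originally present in the feces.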